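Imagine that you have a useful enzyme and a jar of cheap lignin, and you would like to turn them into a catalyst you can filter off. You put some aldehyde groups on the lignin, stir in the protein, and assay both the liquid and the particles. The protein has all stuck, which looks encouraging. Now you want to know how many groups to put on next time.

Your instinct says fewer, because bonds distort proteins. But what lies between those groups? It is sticky, hydrophobic lignin, and touching it probably does the greater harm. Going sparse can cost you most of your activity while binding still looks perfect. So start high, around 1.5 millimoles per gram, or add a hydrophilic coat. Also destroy the aldehydes on one sample with borohydride before adding enzyme. If protein still sticks, the surface itself is adsorbing it. The evidence here is slim, so compare densities yourself, judging by activity per gram of washed particles.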